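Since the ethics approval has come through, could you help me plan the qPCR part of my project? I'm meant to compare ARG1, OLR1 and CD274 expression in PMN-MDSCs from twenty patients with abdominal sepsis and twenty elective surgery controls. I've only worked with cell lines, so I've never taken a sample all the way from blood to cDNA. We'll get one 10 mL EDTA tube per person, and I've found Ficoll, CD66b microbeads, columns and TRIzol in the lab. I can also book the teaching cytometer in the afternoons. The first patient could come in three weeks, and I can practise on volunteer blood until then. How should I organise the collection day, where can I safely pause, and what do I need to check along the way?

Go from blood to TRIzol without pausing, allowing three to four hours.

1. Within an hour of collection, dilute 1:1 with PBS and spin over Ficoll (400 g, 30 minutes, room temperature, brake off).
2. Wash the interface, deplete with CD14 beads (order these now), select with CD66b beads in the cold, and count. In sepsis, CD66b beads alone can also capture RNA-rich CD66b-low monocytic cells, skewing expression. Treat controls identically.
3. Carryover is hard to predict, so stain an aliquot for CD66b, CD15, CD14 and viability, aiming for 90% CD66b-high CD14-negative cells that afternoon and recording the monocytic share.
4. Lyse the rest in 1 mL TRIzol. You can pause for months at -80°C.
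5. Extract in mixed patient/control batches with glycogen, treat with DNase, quantify, and reverse-transcribe equal inputs, including no-RT controls. Store cDNA at -20°C.

Rehearse three times, validating primers and two reference genes. Healthy blood yields very few PMN-MDSCs, so practise on pellet neutrophils and check early whether control interfaces give enough RNA.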